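A microbiologist might assume that bacteria giving no protection against phage plaques have no working CRISPR defence. Yet a weakened defence can fail that test and still reject plasmids, probably because repeated infection masks partial protection. More generally, conditions that display a strong response well may show a weaker one as zero.

Consider a worked case from cell biology.

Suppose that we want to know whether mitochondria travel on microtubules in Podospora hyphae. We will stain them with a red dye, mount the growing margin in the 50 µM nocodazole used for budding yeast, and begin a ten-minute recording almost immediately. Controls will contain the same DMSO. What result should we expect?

Again, conditions chosen for a strong responder are being used to judge another. Yeast corresponds to the intact defence, and a less drug-sensitive fungus to the weakened one. Mitochondria may therefore keep moving whether or not they use microtubules, because the microtubules may still be there. Unlike the plaque test, this assay can be rescued by strengthening the treatment.

Podospora can retain bundles at 175 µM and require about 350 µM for immediate depolymerization. The basis is unknown, and laboratories' findings are mixed, so the dose must be established in these hyphae. Using a 33 mM stock, mount a fluorescent-tubulin strain in roughly twofold steps from 30 to 350 µM, with matched solvent controls. Take the lowest dose that clears bundles before recording begins, and interpret continued movement only where they are visibly gone.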